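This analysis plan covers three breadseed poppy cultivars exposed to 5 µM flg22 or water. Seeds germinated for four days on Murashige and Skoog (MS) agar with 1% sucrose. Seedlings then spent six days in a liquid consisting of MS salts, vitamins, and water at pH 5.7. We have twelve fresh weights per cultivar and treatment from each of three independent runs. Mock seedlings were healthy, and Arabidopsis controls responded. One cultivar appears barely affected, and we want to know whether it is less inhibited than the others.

The natural first move is to compare each cultivar with its own water control and then compare those responses. That is the right analysis here. It can mislead when poppy is treated in the 1% sucrose liquid used for Arabidopsis, which can conceal inhibition even while the Arabidopsis control works. Our treatment liquid contained no sugar, and sucrose in the germination agar is acceptable. We will therefore analyse the existing weights as usual.

1. We will plot individual weights by cultivar, treatment, and run. Seedlings will be excluded only for recorded problems, such as contamination or damage during transfer.
2. Within each cultivar and run, we will calculate percent inhibition as 100 × (1 − mean treated weight / mean mock weight). This prevents a naturally small cultivar from appearing more responsive.
3. We will model log weight with cultivar, treatment, and their interaction, allowing baseline growth and each cultivar's response to vary among runs. The interaction tests whether proportional inhibition differs. A significant effect in one cultivar alongside a nonsignificant effect in another would not establish that.
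4. We will show the estimate from every run, together with overall estimates and confidence intervals. A responsive poppy typically finishes about a quarter lighter than its control, so an effect smaller than that in Arabidopsis is unremarkable. An interval covering both zero and a quarter will be called inconclusive.
5. If the contrast is supported and consistent across runs, we will report that the cultivar has reduced growth inhibition under these conditions, and give the medium recipe.

Our conclusion will concern growth. Any later claim that the cultivar is insensitive to flg22 would also need a reactive oxygen measurement, using luminol on leaf discs or Amplex Red on roots. The present question can be answered from the data in hand.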